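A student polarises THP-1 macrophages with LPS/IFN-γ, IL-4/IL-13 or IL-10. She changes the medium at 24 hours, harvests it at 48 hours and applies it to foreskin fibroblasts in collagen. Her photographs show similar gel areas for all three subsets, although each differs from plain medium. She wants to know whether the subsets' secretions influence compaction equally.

M1 macrophages release much of their TNF-α, IL-1β and IL-18 during the first day, so a medium change can remove the signals that set them apart.

**1. Do her matching gels establish equal effects?**

They do not. Her harvest probably missed that burst. Persistent factors such as IL-8, MCP-1 and TGF-β could make every subset differ from plain medium while resembling one another.

**2. What should she put on the gels instead?**

She needs the early secretions without the polarising agents, since LPS/IFN-γ alters compaction by itself. She should quantify cytokines in 0–24 hour medium from at least three independent batches, then add recombinant versions to fresh medium at each subset's mean concentrations, omitting the agents.

**3. How can she tell whether these cocktails are adequate?**

She should restore the agents, first incubated without cells for 24 hours, and compare the result with genuine early medium at equal serum. Similar compaction supports comparing the cocktails alone, for the factors they contain. Disagreement points to a missing component or a wrong active dose.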